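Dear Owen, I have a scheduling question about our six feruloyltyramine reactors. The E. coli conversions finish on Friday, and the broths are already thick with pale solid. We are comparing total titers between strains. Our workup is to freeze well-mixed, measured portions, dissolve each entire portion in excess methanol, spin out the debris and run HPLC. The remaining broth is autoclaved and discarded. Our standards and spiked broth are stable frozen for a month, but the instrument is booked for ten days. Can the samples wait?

Yes, freeze them as planned. Storage, like seeding, is a concern when precipitated feruloyltyramine must be collected on a coarse filter, because either can make the broth clog it. You dissolve the whole sample, so filterability has no bearing on your result, and your stability check covers the delay.

Stir each reactor thoroughly while sampling, use a wide-bore pipette, and freeze the portions promptly. On analysis day, extract each entire portion, make sure the product has fully dissolved, centrifuge, and multiply the measured concentration by the dilution factor.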